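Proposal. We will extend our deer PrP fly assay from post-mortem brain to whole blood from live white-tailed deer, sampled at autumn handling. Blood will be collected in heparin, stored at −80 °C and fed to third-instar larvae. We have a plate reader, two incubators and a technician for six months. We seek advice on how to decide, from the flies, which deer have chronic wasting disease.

Review. The host stays the same here while the specimen changes, which makes it easy to assume that the old endpoint still applies. Yet different inputs need not leave the same traces, and an endpoint tied to one trace can miss a real response. If you default to head RT-QuIC on the plate reader, infected deer will look uninfected.

Brain gives these flies both seeding activity and a shortened, less mobile life. Infected blood gives only the latter, perhaps because it carries too few prions or ones that propagate differently. Your decision should rest on climbing and survival.

Feed 250 microlitres of 1:100 blood to PrP and non-PrP larvae sharing a driver. Include buffer, plus uninfected and confirmed infected blood, heparinised and frozen alike. Fit a climbing slope for each of three vials of 15 age-matched, mated females, and compare survival by log-rank test. No cutoff is validated, so set one with known donors and check it blind. A significantly steeper decline than with uninfected blood, seen only in PrP flies, is a presumptive positive to confirm in donor material, even with no seeding in the heads.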